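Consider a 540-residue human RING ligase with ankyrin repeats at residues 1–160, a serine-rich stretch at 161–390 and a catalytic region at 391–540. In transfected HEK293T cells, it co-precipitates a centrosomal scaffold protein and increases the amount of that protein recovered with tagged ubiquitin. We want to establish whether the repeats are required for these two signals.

Each signal requires both substrate contact and a functioning protein. Mutating the repeats can disturb both, because damaged repeats may obstruct the rest. Keeping only 391–540 removes two possible contacts, the repeats and the linker. Neither failure therefore isolates the repeats' contribution.

It follows that the first construct should remove only the repeats. Express 161–540, keeping the entire linker, and compare binding and ubiquitylation with wild type at matched expression. Retained signals show that the repeats are dispensable under these conditions. Lost signals remain ambiguous until you check folding and other boundaries.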